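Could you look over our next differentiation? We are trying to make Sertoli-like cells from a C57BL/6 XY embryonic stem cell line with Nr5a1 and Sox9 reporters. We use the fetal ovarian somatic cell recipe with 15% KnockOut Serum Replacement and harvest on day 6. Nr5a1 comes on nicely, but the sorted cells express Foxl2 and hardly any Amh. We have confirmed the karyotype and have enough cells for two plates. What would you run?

Add 20 μM IWR1 at the day 4 medium change, keep BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, and harvest around day 8. The original recipe gives ovarian-like cells even from normal XY lines, and this WNT inhibitor redirects them.

Start both plates as usual, including the CHIR99021 that switches on Nr5a1. I would lower the serum replacement to 10%, which is said to work better, although 15% is usable. Give one plate IWR1 and the other vehicle. Use the full dose, since nobody has established that the usual 2 μM is enough.

Do not spend a plate on BMP blockade or high FGF9. BMP4 is pro-ovarian in embryos, but it is compatible with functional Sertoli-like cells in this culture. FGF9 cannot replace the inhibitor, even at 100 ng/mL.

At harvest, look for a Nr5a1-high, Sox9-high, PDGFRα-negative population that is nearly absent with vehicle. Confirm higher Amh and Dhh and lower Foxl2 in Nr5a1-positive cells. Stain for AMH and PAX8 too, because Sox9 also marks supporting-like cells.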